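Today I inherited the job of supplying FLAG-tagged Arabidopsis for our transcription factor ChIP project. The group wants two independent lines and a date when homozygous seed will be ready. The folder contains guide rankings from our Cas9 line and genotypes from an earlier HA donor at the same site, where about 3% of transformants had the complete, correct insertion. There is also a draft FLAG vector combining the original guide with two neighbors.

Any date I promise assumes that the first screen delivers both founders, since another round of dipping would cost months. That makes the draft vector my first decision. The original guide is already efficient. Its neighbors may add no cutting, and they could reduce precise insertions to a fraction of the present rate. I might not notice until late, because junction positives could keep appearing as usual. I will remove both extra cassettes.

Next comes screen size. With precise rate p, 3/p plants give about a 95% chance of at least one event, and at least two requires about 4.75/p. At 3%, I need roughly 160 transformants. I will sow for 200 because the inherited rate is approximate.

A founder counts only when primers outside both arms give the correct full-length allele. Junction calls get their own column.

The case against extra guides comes from few loci, and other labs have mixed experiences. I can check by dipping the draft alongside mine and comparing precise counts. I will schedule around the single cassette, with founders in T1, homozygotes identified in T2 and their seed going to ChIP.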